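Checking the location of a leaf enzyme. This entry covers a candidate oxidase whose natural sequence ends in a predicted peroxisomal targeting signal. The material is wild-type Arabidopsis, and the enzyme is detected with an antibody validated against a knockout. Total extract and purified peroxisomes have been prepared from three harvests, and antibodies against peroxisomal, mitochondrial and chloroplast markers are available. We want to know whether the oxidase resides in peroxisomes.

1. Load equal protein from total extract and peroxisomes, and compare the bands directly. A resident enzyme should be enriched.
2. Probe the markers, because contaminating organelles could also supply the band.
3. Accept peroxisomal residence if the oxidase consistently follows the peroxisomal marker and the other markers are depleted.

Extra loading and a cargo test become necessary with HA-tagged fusions, which can enter peroxisomes yet barely show there. These plants are wild type and the enzyme carries no tag, so the ordinary reading of enrichment applies.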